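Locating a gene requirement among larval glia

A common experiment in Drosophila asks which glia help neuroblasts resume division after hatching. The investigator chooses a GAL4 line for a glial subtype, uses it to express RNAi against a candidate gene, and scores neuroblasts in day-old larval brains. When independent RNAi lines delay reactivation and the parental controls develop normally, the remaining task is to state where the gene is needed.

A knockdown phenotype can originate in any cell that expresses the driver, whatever the driver is called. In the brain 24 hours after hatching, moody-GAL4 reaches most subperineurial glia and almost half of neuropil glia. Its phenotypes may therefore arise in either or both, and additional RNAi lines cannot distinguish them. Evidence for these proportions is limited, so check your own stock.

1. Cross the driver to UAS-histone-RFP, matching the experiment's age, diet and temperature.
2. Stain for Repo and image whole hemispheres, scoring the nerve cord separately.
3. Ignoring RFP, classify glial nuclei by morphology and position. Subperineurial glia lie at the surface, cortex glia among cell bodies, and neuropil glia at the neuropil border. Expect roughly 100 glia per hemisphere.
4. Calculate each subtype's coverage as its labeled nuclei over all its nuclei. Calculate specificity as labeled nuclei of the intended subtype over all labeled nuclei.

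Include every substantially labeled population in the conclusion. Narrow it only after separating those populations with verified drivers or GAL80.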